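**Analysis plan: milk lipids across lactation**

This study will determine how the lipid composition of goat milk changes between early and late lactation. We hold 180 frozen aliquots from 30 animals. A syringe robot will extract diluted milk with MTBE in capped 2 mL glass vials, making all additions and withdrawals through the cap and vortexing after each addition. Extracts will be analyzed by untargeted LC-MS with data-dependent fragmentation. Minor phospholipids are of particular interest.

The critical detail is that MTBE will be vortexed against a septum that has already been pierced several times. Punctures break the facing of a PTFE/silicone septum, allowing solvent to leach polysiloxanes from the backing. These can suppress minor lipids and divert fragmentation scans from them.

**Closures and needle.** Extraction vials will carry plain PTFE discs, which should lower polysiloxane peaks by about two orders of magnitude. Rubber-backed PTFE offers much less improvement, and pre-slit septa probably leach because the slit exposes silicone. We will use a conical, side-port needle (point style 5), as blunt needles can core the discs and bottom-port conical needles can still clog.

**Handling.** Because the discs do not reseal, labeled internal standards will be added before extraction. Vials will wait at about 4°C, be processed promptly, and not be used for storage.

**Extraction.** Starting from volumes intended for plasma, we will bring 25 µL of sample to 800 µL in 50% methanol, add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase. We will repeat with 600 µL of pure MTBE and collect about 860 µL. The repeat recovers additional phospholipids and lysophospholipids, and pure solvent avoids a premix separating in its reservoir. Withdrawals will be adjusted to the phases observed with milk, finally leaving about 100 µL above the interface.

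**Verification.** Blanks with plain and silicone-backed closures will undergo every puncture and vortex, since intact septa conceal the contamination. We will compare the ion series spaced at 74.019 Da, inspect for debris and leaks, and weigh pierced vials across the longest wait. Pooled milk will then be used to establish recovery, linearity, precision, and carryover, with attention to triglycerides, which may recover poorly.

**Limits.** Evidence for the closure choice is confined to one platform and concerns contaminant intensity, so we will not assume additional lipid identifications.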